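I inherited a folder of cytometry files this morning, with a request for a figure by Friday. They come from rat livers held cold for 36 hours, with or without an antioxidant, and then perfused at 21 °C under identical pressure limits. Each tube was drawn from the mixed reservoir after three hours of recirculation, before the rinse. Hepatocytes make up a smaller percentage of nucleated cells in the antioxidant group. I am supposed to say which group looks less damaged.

Could the smaller percentage be hiding worse damage? That would worry me with first-effluent samples, because the most injured livers release intact hepatocytes late and can look deceptively good at the start. But these tubes came from the reservoir at three hours, so the late cells are already in them.

I can read the numbers in the usual direction. I will compute 100 × hepatocytes / all nucleated cells for each liver, plot the groups with their spread, and include absolute counts. If the difference holds up against that spread, the antioxidant group looks less injured.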